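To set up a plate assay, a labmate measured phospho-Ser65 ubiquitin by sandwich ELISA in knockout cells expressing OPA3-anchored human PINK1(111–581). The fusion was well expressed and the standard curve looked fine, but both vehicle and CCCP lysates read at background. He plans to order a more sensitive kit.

The kit may be right. Directly anchored PINK1 can build up without detectably phosphorylating ubiquitin or Parkin, even in depolarized cells. Better predictors of activity are delivery through the TOM complex and an intact helix from Ile111 that packs against the C-terminal extension. His construct lacks the first.

Before ordering, he should assay depolarized wild type and HSP60–PINK1(111–581) on the same plate. Signal from both would implicate the anchor. This check matters because the anchoring evidence is limited and other groups' results are mixed, including reports of Parkin recruitment.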